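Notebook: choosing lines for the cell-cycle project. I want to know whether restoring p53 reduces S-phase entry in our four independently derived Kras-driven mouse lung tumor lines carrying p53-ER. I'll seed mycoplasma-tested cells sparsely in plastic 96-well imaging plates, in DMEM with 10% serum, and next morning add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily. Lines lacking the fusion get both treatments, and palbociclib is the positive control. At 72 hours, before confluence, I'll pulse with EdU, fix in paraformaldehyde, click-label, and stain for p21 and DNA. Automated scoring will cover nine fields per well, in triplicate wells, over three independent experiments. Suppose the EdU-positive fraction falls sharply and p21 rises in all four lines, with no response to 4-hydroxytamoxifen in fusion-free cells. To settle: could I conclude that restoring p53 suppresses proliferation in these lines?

If I follow one of these cells from seeding, it is trypsinized, lands sparsely on stiff plastic and spends the night in rich serum and room-level oxygen, with Kras signaling throughout. Those stresses could prime p53, so that the fusion acts strongly once 4-hydroxytamoxifen releases it. A cell inside a lung tumor might receive weaker activating signals and respond less. That would matter for a claim about tumors, but the question concerns these cultured lines, and the ethanol wells experience the same conditions.

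Could the fusion already be active before treatment? Phenol red and serum supply weak estrogenic activity, but the modified receptor domain normally used in these fusions responds poorly to estrogens. Any leak would also tend to shrink the contrast, so it would not explain a sharp fall. Daily refreshing should keep the ligand present, making it unlikely that cells escape arrest before the pulse.

Over the next three days, a cell might stop cycling because it is crowded, starved or harmed by the drug. The cultures remain subconfluent and are fed daily, and any crowding would affect the faster-growing controls most. The unresponsive fusion-free lines argue against drug toxicity, while palbociclib shows that the assay can detect arrest.

At the pulse, I am looking only at cells that stayed attached. Some may have died earlier, but scoring the EdU-positive fraction means that cell loss alone does not register as reduced labeling. The survivors are making less DNA, and their raised p21 supplies a coherent mechanism. Fixation then preserves that state. The result would not establish permanent arrest or exclude accompanying death, but the proposed conclusion claims neither. Agreement across four independent lines makes a clonal oddity unlikely.

I see little risk of being misled, and I would go ahead as planned. Given those results, I would be confident in concluding that restoring p53 suppresses proliferation in these lines under the culture conditions tested.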